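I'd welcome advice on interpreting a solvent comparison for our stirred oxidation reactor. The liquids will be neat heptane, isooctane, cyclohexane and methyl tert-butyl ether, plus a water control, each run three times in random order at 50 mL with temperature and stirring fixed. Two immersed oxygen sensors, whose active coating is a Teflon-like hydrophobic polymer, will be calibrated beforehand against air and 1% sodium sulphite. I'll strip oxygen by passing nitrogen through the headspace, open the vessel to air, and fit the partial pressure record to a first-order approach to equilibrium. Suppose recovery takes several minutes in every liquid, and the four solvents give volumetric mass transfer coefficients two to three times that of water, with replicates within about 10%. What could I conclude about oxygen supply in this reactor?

My first thought is whether the solvents could swell the coating and fake a difference. Teflon-like polymers generally take up little of these liquids, and a steady change in gain or offset drops out of a rate fitted to each run's own plateau. The response time would have to shift by something like minutes, whereas such sensors typically respond in seconds to tens of seconds. I don't think that explains a two- to threefold difference.

Next I wonder about the headspace, which must change from nitrogen to air. Diffusion over several centimetres takes roughly a minute or two, and longer through a neck, so it could contribute to the fitted times. But a shared delay compresses differences, and heavy vapour and greater oxygen uptake would hold the solvents back most. Their advantage should therefore be real, although I'd describe the coefficients as overall values for this vessel.

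To get to supply, I need amounts, because the sensors report partial pressure. Air-saturated water holds about 0.25 mM oxygen, and these solvents roughly 2 to 3 mM. Maximum supply is kLa times that concentration. With illustrative coefficients of 0.2 and 0.5 per minute, I get about 0.05 mM per minute for water and 1.2 for a solvent.

I'd conclude that the solvents reoxygenate two to three times faster than water in this reactor at these settings. Allowing for solubility, their oxygen supply capacity is roughly twenty to thirty times greater. Whether that suffices depends on the oxidation, whose demand should stay well below kLa times solubility for the chosen solvent.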